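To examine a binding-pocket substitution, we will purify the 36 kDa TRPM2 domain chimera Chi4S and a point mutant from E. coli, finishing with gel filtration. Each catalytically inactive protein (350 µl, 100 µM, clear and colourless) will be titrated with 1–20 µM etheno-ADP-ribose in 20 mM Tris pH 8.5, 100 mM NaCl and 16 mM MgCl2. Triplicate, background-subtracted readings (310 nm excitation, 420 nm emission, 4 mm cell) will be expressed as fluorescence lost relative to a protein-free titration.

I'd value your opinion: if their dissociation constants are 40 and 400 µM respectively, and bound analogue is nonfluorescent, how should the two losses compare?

Let's begin with occupancy, because if bound analogue is dark, the fractional loss equals the fraction bound. Protein is in excess, so at low analogue we can use protein concentration divided by protein concentration plus Kd. That gives us 100/140, or 71%, and 100/500, or 20%. At 20 µM analogue, allowing for protein already occupied, we get about 68% and 19%.

Now, could 3.6 mg/ml protein dim the signal without binding? Being colourless doesn't guarantee transparency at 310 nm, but we are beyond nearly all tryptophan absorption, and gel filtration removes scattering aggregates. With a rough absorbance of 0.05 to 0.1 per centimetre and 2 mm to the cell's centre, we lose about 2 to 5%. Absorption at 420 nm should be negligible.

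For collisional quenching, we can take a generous rate constant of 10¹⁰ per molar per second and a lifetime of roughly 25 ns. At 100 µM protein, that costs only about 2.5%, and probably much less. Nonspecific dimming would need to approach 20% to account for the weaker signal. These effects might add a few points to it, but they cannot close a gap of fifty.

So we expect the 40 µM protein to remove about 70% of the fluorescence and the 400 µM protein about 20%, with both percentages nearly constant across the titration. The losses should differ about 3.5-fold despite the tenfold affinity difference, because the tighter protein already binds most of the analogue.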